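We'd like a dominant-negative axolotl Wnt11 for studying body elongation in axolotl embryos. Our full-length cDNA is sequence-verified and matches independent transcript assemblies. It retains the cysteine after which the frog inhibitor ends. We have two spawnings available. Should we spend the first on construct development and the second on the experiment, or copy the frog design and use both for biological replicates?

A faulty gene model is the familiar hazard in a less studied animal, but your verified cDNA removes it. I am more concerned about carrying a cut site into a protein where it hasn't been tried. Related proteins can respond quite differently to losing the same stretch.

In frog embryos, human WNT11 cut at the frog position accumulates badly, probably through instability. A cut 12 residues earlier strengthens it, yet weakens frog Wnt11b. For axolotl this is only grounds for suspicion, and it doesn't tell us which length to favour. But if the copied design is feeble, both spawnings could give you the same false negative.

Use the first for development, because keeping the cysteine doesn't ensure that potency transfers. Build the aligned truncation, one about 12 residues shorter, and a neighbour or two, all without added terminal residues. Inject equal mRNA doses into siblings, including full-length ligand and the frog inhibitor. Compare the axolotl proteins on a blot with a shared epitope and loading control. Short bodies can result from either too much or too little signalling, so you also need a directional readout. In frogs, inhibition increases absent pitx2c and excess mainly makes it bilateral. Check that your references separate that way in axolotl, then choose a well-expressed truncation with the inhibitory pattern.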